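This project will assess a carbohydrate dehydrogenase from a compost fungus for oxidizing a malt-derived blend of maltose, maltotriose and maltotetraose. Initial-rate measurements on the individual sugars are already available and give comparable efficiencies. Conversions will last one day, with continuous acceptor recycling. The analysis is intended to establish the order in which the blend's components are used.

The primary outcome will be selectivity within the blend under process conditions, because comparable individual efficiencies do not ensure equal consumption together. We will quantify every sugar and acid chromatographically in triplicate reactions at 1, 3 and 7 hours, rescheduling if necessary to capture partial conversion. After confirming each chain length's mass balance, we will calculate ln(1 − fA)/ln(1 − fB) from fractional conversions and compare it with the kcat/KM ratio, propagating both uncertainties. Longer chains may be favored, but precedent is slight, so comparisons will be two-sided.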